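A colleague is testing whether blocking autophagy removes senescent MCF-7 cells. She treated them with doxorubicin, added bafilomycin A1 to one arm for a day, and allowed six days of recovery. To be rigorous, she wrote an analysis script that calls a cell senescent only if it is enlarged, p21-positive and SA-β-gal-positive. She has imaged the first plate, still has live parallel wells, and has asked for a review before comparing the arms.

Remove SA-β-gal from the script's rule. Bafilomycin can leave this lysosomal stain almost blank a week after removal, and a cell that fails one required marker is rejected however convincing the others are. The script could report clearance of cells that are still there.

Give the spare wells EdU for 24 hours, then count EdU-negative cells exceeding the untreated 95th percentiles for area and p21. Also measure DNA content, reporting cells above 4C as a fraction and per well. This replacement score needs validation, so confirm that it roughly tracks SA-β-gal in the doxorubicin-only arm.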